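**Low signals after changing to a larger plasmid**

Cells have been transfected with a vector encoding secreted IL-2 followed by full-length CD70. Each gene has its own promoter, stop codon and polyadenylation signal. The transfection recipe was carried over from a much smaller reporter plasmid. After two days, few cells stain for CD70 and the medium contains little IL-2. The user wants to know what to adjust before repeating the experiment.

**Likely cause:** Suspect poor delivery first. A type II protein such as CD70 raises a special concern when it follows a secreted protein within one 2A-linked reading frame. Surface display can then collapse while secretion persists, and limited evidence favors moving the membrane protein to the front. This vector makes separate transcripts, so CD70 is translated independently and that reason for swapping the genes does not apply.

**Remedy:** Keep the layout and troubleshoot the transfection normally.

1. Verify the plasmid's sequence, concentration and purity.
2. Use healthy, dividing cells at the density recommended for the reagent.
3. Titrate the DNA amount and the reagent-to-DNA ratio, because larger plasmids often transfect less efficiently.
4. Include a little fluorescent reporter plasmid to track delivery.
5. Check the antibody on known CD70-positive cells and the ELISA with its standard, then repeat both measurements.

**If it persists:** When delivery is good but one product stays low, test that cassette alone. Its promoter may be weak in these cells or affected by the neighboring cassette.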